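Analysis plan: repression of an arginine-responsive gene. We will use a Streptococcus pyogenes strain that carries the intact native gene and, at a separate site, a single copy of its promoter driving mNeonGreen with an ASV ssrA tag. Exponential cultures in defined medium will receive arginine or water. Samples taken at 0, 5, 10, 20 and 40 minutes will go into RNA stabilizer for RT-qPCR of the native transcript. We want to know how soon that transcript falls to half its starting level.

The strain will be used as it is. Its tag would matter if we were following shutdown by widefield microscopy, because ASV can leave S. pyogenes cells with single-copy mNeonGreen almost too dim to see. In that case we would start with the LDD ending and confirm that cells fade while remaining visible. Here the measurement is the native mRNA, so neither the brightness nor the lifetime of the reporter protein enters the result.

We will grow three independent cultures, split each between the two treatments, and include controls without reverse transcriptase or template. Primer efficiencies and the stability of two reference transcripts will be verified first.

For each sample, ΔCt is the target Ct minus the mean reference Ct. Subtracting the time-zero ΔCt gives ΔΔCt, and relative abundance is 2^(−ΔΔCt) when efficiencies are close to 100%. Each arginine sample will be divided by its time-matched water control.

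We will interpolate the time at which this ratio reaches 0.5 in each culture and report the mean and range, using the existing ASV strain throughout.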